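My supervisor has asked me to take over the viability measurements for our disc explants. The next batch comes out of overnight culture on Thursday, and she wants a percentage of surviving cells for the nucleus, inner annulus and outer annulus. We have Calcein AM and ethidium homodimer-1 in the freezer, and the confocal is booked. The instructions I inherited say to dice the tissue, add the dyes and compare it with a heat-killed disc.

What would tell me that the green dye had worked? The killed disc won't, because it comes out red either way. I need tissue I know is alive, so I'll arrange a freshly dissected disc for Thursday and sample all three regions. Good nucleus staining can't vouch for the annulus.

Dicing isn't enough, either. Calcein AM apparently struggles to enter the tightly packed outer annulus, yet ethidium still finds the few dead cells. I could report almost total death where about nine cells in ten are living.

So I'll give all the 3–5 mm pieces an hour at 37°C in Collagenase P, at 1 mg/mL in serum-free, high-glucose DMEM. Then they get an hour in the dark at 37°C with 6.3 µM Calcein AM and 0.8 µM ethidium, two washes and immediate imaging. I'll score 100 × green/(green + red) over at least three undamaged fields each.

Every fresh region should top roughly 85% before I trust the explants. The recipe has had little validation, so I'll also check that digesting killed tissue doesn't lower its red count.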